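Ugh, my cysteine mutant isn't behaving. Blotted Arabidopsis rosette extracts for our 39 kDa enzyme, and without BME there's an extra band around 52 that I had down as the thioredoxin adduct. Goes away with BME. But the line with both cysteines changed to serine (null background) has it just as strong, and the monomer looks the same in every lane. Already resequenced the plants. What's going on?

My best bet is that the 52 kDa band is Rubisco's large subunit. It runs there, and some antibodies give more nonspecific signal on it without reductant, so vanishing with BME doesn't make a band an adduct. Yours survives loss of both cysteines, and the monomer gains nothing when it disappears, although a minor adduct might not add visibly. To check, overlay the signal on the Ponceau, and run the untransformed null beside wild type and the mutant, with and without BME, leaving gaps between the sets.

1. If the unreduced null has the band, it is background, and a match to Rubisco's position and shape points to the source. Should you need that region clear, deplete Rubisco, affinity purify the antibody or preadsorb it against a nonreducing blot of null extract.
2. If the null lacks it and your enzyme has other cysteines, one may be forming a disulfide during extraction. Grind into 10% TCA, then dissolve in SDS buffer with 40 mM NEM at pH 7. An extraction artifact should disappear.
3. If it needs your enzyme and survives that trapping, it is probably a real linkage through another cysteine. Immunoprecipitate it and identify the partner by mass spectrometry. If those two were the only cysteines, this and the second explanation are excluded.

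I would drop the thioredoxin label for now. Real adducts are usually fleeting, so their absence wouldn't rule out an interaction. To test that directly, try trapping your enzyme with a thioredoxin lacking its resolving cysteine, using your serine mutant as the control.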